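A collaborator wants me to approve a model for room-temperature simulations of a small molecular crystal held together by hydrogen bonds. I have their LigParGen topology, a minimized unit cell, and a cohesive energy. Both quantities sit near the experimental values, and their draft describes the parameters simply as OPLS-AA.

A quick approval could certify a model whose crystal disappears once it warms up. Both numbers can survive that failure. LigParGen's calculated charges effectively make a separate force field, and in urea they seem strong enough to cause amorphous collapse. I can't assume the same here, so I'll check. I'll compare the charges with tabulated OPLS-AA and run both models as supercells for at least 10 ns at ambient temperature and pressure, with independently adjusting axes. My approval depends on seeing the experimental packing persist.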